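Hearing researchers might reasonably suppose that an ear emitting normal sounds has kept the hair cells that generate them. In ageing mice, however, these emissions can persist through extensive cell loss, possibly because the remaining cells are enough.

Immunologists meet something similar when a protein crowded with chemical tags draws an overwhelmingly tag-directed response. A gene's influence on that dominance stays invisible until the tags are thinned. The mechanisms differ, but both gauges stand still while much changes underneath.

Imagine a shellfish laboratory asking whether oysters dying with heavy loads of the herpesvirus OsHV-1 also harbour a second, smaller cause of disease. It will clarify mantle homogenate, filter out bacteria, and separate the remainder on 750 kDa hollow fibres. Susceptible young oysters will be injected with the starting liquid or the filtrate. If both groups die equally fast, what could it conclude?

An unchanged outcome would be taken to show that whatever was removed did not matter. Yet a response already at full strength may ignore even drastic depletion. Deaths, like the ear's emissions, could be sustained by a remnant, with the heavy dose masking differences as crowded tags do. The laboratory might go hunting for an agent that does not exist.

Equal deaths would establish no second cause. Although the virus looks too large to cross, about 5% can pass a 750 kDa membrane and kill about as efficiently as the whole dose, probably because that is still more than enough. The laboratory should try 500 kDa, which has modest evidence behind it, measure viral DNA in the filtrate, and repeat the injections with starting-liquid and seawater controls. It should accept a membrane only once the filtrate no longer transmits OsHV-1.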